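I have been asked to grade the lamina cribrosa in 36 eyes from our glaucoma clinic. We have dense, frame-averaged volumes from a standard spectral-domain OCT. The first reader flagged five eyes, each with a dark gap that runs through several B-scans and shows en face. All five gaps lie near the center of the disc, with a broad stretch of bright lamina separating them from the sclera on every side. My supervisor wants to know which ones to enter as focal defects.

Before I count these, what else could make intact lamina look dark? Noise and vessel shadows could. So could scleral birefringence, because collagen changes the light's polarization and conventional OCT detects only the component matching its reference beam. That can put a nearly vertical band at the laminar border, imitating disinsertion on slice after slice. For a gap there, I would want polarization-independent images before committing myself.

These five, though, are central, and the lamina beside the sclera is bright. There is no marginal band to explain, and the artifact has not been shown to mimic central holes. I have no reason to request rescans, so ordinary grading will do.

I will follow each gap through neighboring B-scans, confirm its position en face, and apply our protocol's size criteria so that I do not count a normal pore. The central vessels deserve the most attention, so I will look above each gap for a vessel casting a dark column. Gaps that pass these checks go into the spreadsheet as central laminar holes.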